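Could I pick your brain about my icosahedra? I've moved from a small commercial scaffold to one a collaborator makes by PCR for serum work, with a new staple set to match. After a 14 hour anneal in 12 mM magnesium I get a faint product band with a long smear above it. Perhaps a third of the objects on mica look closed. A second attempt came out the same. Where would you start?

I'd start with the scaffold. PCR preps can carry complementary strand or duplex, which competes with staples and links particles into a slow smear. Run it alone beside the double-stranded amplicon, and ask how it was purified and quantified. If it's mixed, gel purify the single strand and requantify.

Ask also whether it was made with alpha-thio dNTPs for serum resistance, and at what share. From roughly 35%, small wireframes can misfold despite a good PCR, and extra staples are unlikely to help. Fold an unmodified batch alongside. If only that works, request 15 to 20%, which usually balances folding and protection, and recheck on mica.

If the scaffold is clean, check the staples against its actual sequence and strand, remembering that it's linear, then repool. Next, screen 6 to 20 mM magnesium with 10 nM scaffold and tenfold staples. Meanwhile, extracting the product band may give you enough closed particles for a pilot.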